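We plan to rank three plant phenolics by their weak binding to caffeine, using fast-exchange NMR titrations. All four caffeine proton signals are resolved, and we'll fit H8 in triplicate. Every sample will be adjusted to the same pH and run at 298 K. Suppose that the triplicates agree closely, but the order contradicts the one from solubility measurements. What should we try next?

Most people would first blame pH drift, but you are matching pH in every tube. I'd look at the fact that all your repeats view the binding through one reporter.

A choice that never varies contributes nothing to the scatter, however much it influences the answer. Neuroscientists meet this when matching layers of an artificial network to brain regions. The best layer recurs in new listeners, yet changes when similarity is scored another way.

Your scoring rule is H8. In weak-binding titrations, protons on one molecule can give apparent Kd values different enough to reverse an order, for reasons that remain unsettled. For caffeine this is only my suspicion, but tight triplicates could lead you to dismiss a correct solubility result.

You can check with the same spectra. Fit H8 and the three methyl signals separately, and plot each log Kd against its largest shift change. Extreme values often come from signals that barely move or move almost linearly, and a straight line can't supply a Kd at all.

If the large, saturating shifts agree, fit one shared Kd per phenolic and rank by that, showing the individual values alongside. If they conflict, report an apparent Kd for each signal. Then redo the ranking with each signal omitted in turn, and claim only the orders that persist. Should the contradiction remain, test the disputed pair by a further technique.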